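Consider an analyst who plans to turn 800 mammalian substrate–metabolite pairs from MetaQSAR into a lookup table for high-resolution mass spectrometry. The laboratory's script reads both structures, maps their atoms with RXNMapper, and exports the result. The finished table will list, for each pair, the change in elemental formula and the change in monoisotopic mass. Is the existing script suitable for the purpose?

The choice of mapper matters when changed atoms are used to locate metabolism. In MetaQSAR, RXNMapper recovers experts' exact sites about half the time, compared with two thirds for alignment by maximum common substructure.

This table, however, contains only formula and mass differences, which are identical however the atoms are paired. Subtract the substrate's element counts from the metabolite's, and do the same with their monoisotopic masses. A hydroxylation adds one oxygen, or 15.9949 Da, wherever it occurs. The analyst should keep the script and build the table.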